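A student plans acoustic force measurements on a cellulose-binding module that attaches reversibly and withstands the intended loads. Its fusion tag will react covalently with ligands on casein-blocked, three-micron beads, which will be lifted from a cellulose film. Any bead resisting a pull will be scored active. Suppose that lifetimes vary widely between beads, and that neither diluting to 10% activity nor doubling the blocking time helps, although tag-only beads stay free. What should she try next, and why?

Model answer: The design treats a blocked support as unable to carry anything except through its coupling chemistry. However, an extensive surface has charged and oily patches whose combined attraction can rival a specific site. In metal extraction, beads carrying DNA selected for lead can retain metals regardless of sequence, so successful capture says little about how the metal is held.

Here, some fusion may be resting on the casein. In actin force assays, beads can bind once and never rebind, probably because adsorbed protein detaches under tension. If this module behaves likewise, the active fraction is inflated, and some lifetimes may be shortened because anchor failure adds to bond failure. She could mistake the scatter for different binding sites on cellulose. Tag-only beads cannot test this possibility, since they lack the module.

She should block ligand-free beads, incubate them with the complete fusion, and wash and assay them alongside the real ones. Isolated events on these would support the suspicion. She should pull every bead repeatedly, allowing time for rebinding, and require at least two loaded events before scoring it active or using its lifetimes. If control beads pass, she needs better washing or a higher threshold. She can then check whether lifetimes agree among the repeating beads that always detach in one step.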